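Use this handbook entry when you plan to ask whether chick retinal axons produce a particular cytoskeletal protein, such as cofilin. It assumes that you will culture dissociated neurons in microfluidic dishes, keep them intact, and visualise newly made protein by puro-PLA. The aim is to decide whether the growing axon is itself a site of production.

Long grooves and brief pulses don't ensure local labelling: in rat cortical neurons, 15 minutes of somatic puromycin gives axonal Rtn-1C puncta across 750 µm. This is unproven in chick, so start here and check.

1. Pulse only axons (1.8 µM puromycin, 15 minutes) and fix immediately, to avoid labelling somata.
2. Pretreat control axons with emetine (40 nM, 90 minutes) to define background.
3. Pulse a sister dish somatically, and image both sides of every dish, to measure crossover each way.
4. Record local synthesis when axon-only signal exceeds background and somata remain virtually unlabelled.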